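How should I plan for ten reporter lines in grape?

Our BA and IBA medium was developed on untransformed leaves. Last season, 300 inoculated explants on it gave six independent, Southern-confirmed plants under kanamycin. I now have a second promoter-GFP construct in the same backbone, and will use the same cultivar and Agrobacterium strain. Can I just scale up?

Yes, keep your medium and scale up. Comparing auxins and fine dose steps on inoculated tissue is worthwhile when a recipe regenerates ordinary leaves well but leaves transformed cells stuck as callus. Yours has already produced confirmed transgenic plants in this cultivar under the same selection, so that concern does not apply. At your rate of 2%, 500 explants would give ten lines on average. Inoculate around 800 over several batches to allow for chance and an uncertain rate, then confirm the lines as before.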